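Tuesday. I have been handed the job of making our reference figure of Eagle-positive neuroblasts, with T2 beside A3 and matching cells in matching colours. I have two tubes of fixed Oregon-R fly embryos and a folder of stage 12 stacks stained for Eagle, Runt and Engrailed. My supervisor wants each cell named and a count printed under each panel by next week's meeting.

My first thought is to label A3 and copy the colours across by position. That would miscolour NB3-3. In T2, its abdominal position at row three, column three belongs to an extra Eagle-positive cell, tentatively NB3-4, and the true NB3-3 is the next cell outwards. None of my three existing channels separates those two, so I need a new stain.

I'll use Msh, Eagle, Engrailed and Deadpan. Deadpan helps me exclude progeny, but I would give it up before Msh.

In each hemisegment I'll start at the back and tick off Engrailed-positive NB6-4 and NB7-3. That should leave three cells in T2 and two in A3. Whichever lacks Msh gets the NB3-3 colour. The Msh-positive cell anterolateral to it gets the NB2-4 colour. The Msh-positive cell just medial to it in T2 is NB3-4 and needs a colour of its own. With the second tube I can confirm Ems in NB3-3, and Eyeless in NB3-4 but not NB3-3.

So I expect to print five and four, with a note that the four includes the abdominal NB6-4 glioblast. A whole thorax should give thirty. If T2 gives four, I'll go through the slices for a faint or merged nucleus, and I won't call a fifth cell progeny without checking its markers. A3 doubles as my control, since no neuroblast medial to its NB3-3 should carry both Eagle and Msh. The rest of the Msh pattern won't match either, as the abdomen also lacks NB2-3 and NB5-7.

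I must choose stage 12 embryos with delamination finished, because thoracic NB6-4 and NB7-3 die around stages 13 to 15. The legend should exclude Hox mutants and gnathal and terminal segments, and list markers, since NB3-4 means different things on different maps. The evidence for this cell is thin, so I'll tally by hand how often I see all five.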